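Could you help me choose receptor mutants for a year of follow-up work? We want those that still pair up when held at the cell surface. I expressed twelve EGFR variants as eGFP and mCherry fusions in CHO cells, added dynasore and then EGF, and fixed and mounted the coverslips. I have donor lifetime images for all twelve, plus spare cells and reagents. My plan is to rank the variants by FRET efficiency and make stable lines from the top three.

Hold off on ranking, because you could end up selecting your dimmest variants. Dynasore fluoresces green and red, and can outlast fixation, permeabilisation, borohydride and rinses to spread through the mountant. It can drag apparent eGFP lifetime from around 2.0 towards 0.7 ns, so weak expressers look like strong dimerisers. Dynasore-treated donor-only references cannot reliably cancel this, since the drug's photon share changes with expression and quenching.

1. Mount cell-free, untransfected and donor-only samples with drug or vehicle. Examine both channels unmasked at your original settings and delay.
2. For each variant, calculate f as drug-dependent counts in untransfected cells divided by total counts in expressing cells. The false efficiency, roughly f(1 − τdrug/τcell), must be well below the gaps between variants.
3. Check acceptor anisotropy under polarised donor excitation. FRET lowers it, so a rise suggests artefact.
4. If these checks fail, repeat with dynamin knockdown and confirm that uptake is blocked before choosing lines.

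Evidence on how widely this occurs is limited. If your blanks pass, rank without correction.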